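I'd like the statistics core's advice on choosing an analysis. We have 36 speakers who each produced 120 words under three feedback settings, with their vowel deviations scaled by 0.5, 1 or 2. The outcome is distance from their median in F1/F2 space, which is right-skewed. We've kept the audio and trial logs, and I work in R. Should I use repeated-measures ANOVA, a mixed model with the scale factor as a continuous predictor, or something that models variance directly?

Use a mixed model on the trial-level distances, with feedback setting as a three-level factor and a Gamma distribution with a log link. Distance already measures spread, and this handles the skew and gives effects as ratios. A continuous predictor assumes a steady trend, whereas both altered settings could increase variability. It also takes the settings at face value, and errors in real-time shifting can leave 0.5 much closer to normal feedback than intended, even if 2 is accurate.

The logs show only what was requested, so check by tracking the microphone and headphone audio offline. For each speaker and setting, divide mean heard distance from the baseline median by mean produced distance, expecting about 1 at scale 1. Report these ratios and interpret the contrasts against them, especially a null at 0.5.

In glmmTMB, I'd start with dist ~ setting + period + trial + (1 + setting | speaker) + (1 | word), with family = Gamma(link = "log"), where period is the block or session position and trial is centred within it. Make scale 1 the reference and compare the others against it using emmeans with Dunnett adjustment. Check residuals with DHARMa, and if the fit is singular, drop the random correlations before the slopes.

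Calculate the outcome distances from produced formants in mels, using a separate median for each speaker, vowel and setting, so that a shifted vowel doesn't masquerade as greater spread. Check extreme tokens against the audio, and look for exact zeros, which Gamma cannot accept. If only a few occur, replace them with half the measurement resolution and check sensitivity.

Modelling variance directly, with a sigma formula in brms, is better if you want to separate F1 from F2 or drift from spread. Repeated-measures ANOVA on each speaker's log mean distance is a sound cross-check and should broadly agree.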